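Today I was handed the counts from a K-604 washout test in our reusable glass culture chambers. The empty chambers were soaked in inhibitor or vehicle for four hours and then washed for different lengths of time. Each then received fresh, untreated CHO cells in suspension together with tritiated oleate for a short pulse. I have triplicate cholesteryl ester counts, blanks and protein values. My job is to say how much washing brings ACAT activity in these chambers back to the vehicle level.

Oleate labeling reflects both active ACAT and the cholesterol around it. Cells that are inhibited and then washed carry accumulated cholesterol and overshoot, which would send me to a lysate assay with cholesterol-saturated micelles. Here, though, only the glass was pretreated. All the cells start with the same cholesterol supply, so I can use the pulse data directly. I will subtract blanks, divide by protein, and compare with equally washed vehicle chambers. Then I will recommend the shortest wash after which labeling stays at vehicle levels, and report the uncertainty.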